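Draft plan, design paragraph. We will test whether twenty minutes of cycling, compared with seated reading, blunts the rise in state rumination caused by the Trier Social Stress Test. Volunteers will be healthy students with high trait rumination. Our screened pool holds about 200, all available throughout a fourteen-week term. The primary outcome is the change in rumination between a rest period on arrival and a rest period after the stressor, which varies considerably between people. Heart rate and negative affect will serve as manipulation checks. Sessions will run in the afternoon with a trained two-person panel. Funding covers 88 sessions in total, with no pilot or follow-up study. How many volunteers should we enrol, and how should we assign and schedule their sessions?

With 88 sessions, you can test 88 people once or 44 people twice. The pool and the term allow either. Because the outcome varies considerably between people, using each volunteer as their own control looks attractive, provided that a second visit measures the same thing as the first.

So think about what a student reports during the arrival rest. The score picks up repetitive thought from any source. On a second visit, that could include replaying the earlier speech, prompted by returning to the building. You have selected the very people most likely to do this. Their baseline could rise, while familiarity with the task could alter their later response. A smaller increase might then look like protection, or leave little for cycling to blunt.

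Counterbalancing handles a simple shift between visits, but it cannot recover a treatment effect that shrinks on repetition. Several weeks apart would clear the exercise, but probably not the memory. Nor would heart rate and negative affect settle the matter, since someone can be aroused and upset again while thinking quite differently afterward.

What does avoiding this cost? Two groups of 44 give about 80 percent power for a difference of 0.6 standard deviations. A crossover could detect roughly 0.45 to 0.5 if people's change scores were moderately repeatable. But wide variation does not guarantee repeatability, and halving the effect at the second visit would erase most or all of that advantage. You have no pilot to find out.

The remaining worries are smaller. Afternoon testing limits time-of-day differences, and a trained panel limits uneven delivery. Cycling will raise heart rate itself, but that complicates only a manipulation check.

Enrol 88 volunteers for one session each, randomized equally to cycling or reading in concealed blocks, at about seven afternoon sessions a week. Keep the panel unaware of allocation, and adjust the change in rumination for its arrival value. I am fairly sure this is the better use of your only study, although carryover is an inferred risk and a small benefit could go undetected.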